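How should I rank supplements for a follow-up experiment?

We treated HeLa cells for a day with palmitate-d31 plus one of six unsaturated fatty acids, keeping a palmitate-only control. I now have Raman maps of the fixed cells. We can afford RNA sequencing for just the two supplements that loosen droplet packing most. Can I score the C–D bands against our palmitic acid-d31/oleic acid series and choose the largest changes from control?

That series would misplace your control, distorting every change you calculate. Palmitate-only droplets can have an ordered band that those acid mixtures do not match.

Make dried standards with zero to eight parts DOPC per part DPPC-d62, which cover almost the full range seen in cells. Interpolate the normalized bands and find each droplet's best-fitting ratio, allowing for background and a linear baseline. Controls should sit near zero, but inspect residuals and mark any beyond that endpoint as out of range. Choose the supplements giving the highest ratios, treating close high scores as ties because disorder levels off there.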